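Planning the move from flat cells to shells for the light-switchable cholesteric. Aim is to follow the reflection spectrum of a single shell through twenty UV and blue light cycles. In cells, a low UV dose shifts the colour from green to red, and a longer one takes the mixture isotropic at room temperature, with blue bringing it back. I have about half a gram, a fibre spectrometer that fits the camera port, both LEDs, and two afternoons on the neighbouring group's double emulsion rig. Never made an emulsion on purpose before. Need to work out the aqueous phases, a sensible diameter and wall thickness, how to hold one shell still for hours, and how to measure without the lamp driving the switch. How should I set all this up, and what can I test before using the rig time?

Aim for 200 µm shells with 15 µm walls, enough for strong reflection. For colour shifts alone, use 10% PVA (88% hydrolysed) inside, outside and for collection. If cycles might reach isotropic, use 5% PVA (at least 98% hydrolysed, dissolved at 90 to 95 °C). The 88% grade can let shells burst on cooling from isotropic, and light-driven recovery may do likewise. Before the rig, rehearse with 10 mg stirred into droplets:

- Seal them in a 300 µm deep rectangular capillary, level it and check drift overnight.
- Measure the central reflection with a dim, shuttered lamp behind a 500 nm long-pass filter, comparing repeated readings against dark relaxation.
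- Run twenty cycles at doses short of clearing, which scrambles alignment with either grade.

The first afternoon goes on flows, starting at 0.3, 0.2 and 3 mL/h (inner, middle, outer) with plain host. The second uses 200 mg of mixture, followed by overnight annealing in darkness. Survival through repeated clearing is uncertain, so cycle spare shells first.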